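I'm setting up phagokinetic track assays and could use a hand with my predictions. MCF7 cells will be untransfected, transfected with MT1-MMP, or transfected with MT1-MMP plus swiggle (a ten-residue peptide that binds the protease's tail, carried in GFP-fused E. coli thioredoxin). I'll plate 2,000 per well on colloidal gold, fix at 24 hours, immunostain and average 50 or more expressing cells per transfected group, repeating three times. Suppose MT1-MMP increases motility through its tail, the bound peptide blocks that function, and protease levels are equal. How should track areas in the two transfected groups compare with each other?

If this comparison misled you while the controls looked fine, I'd look first at the carrier, since only one group receives GFP-thioredoxin. It would have to slow cells substantially to mimic blockade, or speed them enough to conceal it. GFP and bacterial thioredoxin are generally well tolerated at moderate expression, so neither is likely. MT1-MMP plus empty scaffold would be a useful addition for attributing the effect to the peptide, but its absence doesn't change the prediction.

I'd also consider whether the cells you score really carry both constructs. Including protease-only cells in the swiggle group would dilute the difference. Co-transfected plasmids usually enter the same cells, though, and requiring both MT1-MMP staining and GFP largely removes that concern.

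Finally, a tail-binding peptide could reduce internalisation and leave more active protease at the surface despite equal total levels. To erase the difference, that protease would have to clear gold or promote movement independently of the tail. You are supposing that the motility gain depends on the tail, and gold is cleared mainly by cells collecting particles as they move, so I wouldn't expect that to dominate.

You should therefore see smaller tracks with MT1-MMP plus swiggle than with MT1-MMP alone. Their mean area should approach the untransfected value if blockade is nearly complete, or lie between the two if it is partial. Score isolated, healthy cells, and expect overlapping distributions with a consistent shift across your three experiments.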